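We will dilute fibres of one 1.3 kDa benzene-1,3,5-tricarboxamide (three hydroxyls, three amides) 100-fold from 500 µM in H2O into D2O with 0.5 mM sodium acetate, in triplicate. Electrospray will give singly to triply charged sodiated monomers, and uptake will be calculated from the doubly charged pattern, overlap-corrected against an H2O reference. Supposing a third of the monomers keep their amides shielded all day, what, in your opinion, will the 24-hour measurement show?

The exposed hydroxyls will exchange almost immediately, whereas amides exchange only when they meet solvent. Using one charge state would mislead if protected and exchanged monomers ionised differently. Here they are the same small molecule, differing only in isotopes, and their charge comes from sodium picked up during electrospray. The doubly charged ions should therefore represent the whole sample.

Assuming the other monomers exchange fully, the corrected 24-hour pattern will show two populations: about one third carrying three deuteriums and two thirds carrying six, shifted by 1.5 and 3 m/z units from the H2O reference. Residual 1% H2O adds a small five-deuterium peak. Mean uptake will be about five deuteriums per monomer.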